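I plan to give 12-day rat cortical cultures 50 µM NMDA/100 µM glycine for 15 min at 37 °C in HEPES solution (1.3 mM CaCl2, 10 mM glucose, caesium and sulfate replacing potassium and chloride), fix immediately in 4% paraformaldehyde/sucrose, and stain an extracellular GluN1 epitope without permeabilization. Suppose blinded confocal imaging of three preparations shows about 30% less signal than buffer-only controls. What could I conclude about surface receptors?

Without permeabilization, the antibody mainly reports GluN1 exposed at the surface. NMDA can kill neurons, but death would have to remove cells or epitopes before fixation to explain this drop. Excitotoxic death mostly develops over hours, whereas you fix at 15 minutes, and replacing chloride suppresses the acute swelling that can rupture cells sooner. Any leaky membranes would also expose internal GluN1, tending to raise the signal. Cell death is therefore an unlikely explanation.

Provided the drop is consistent across your three preparations, you can conclude that treatment reduced surface GluN1 staining by about 30%, indicating a net loss of surface NMDA receptors consistent with agonist-induced internalization.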